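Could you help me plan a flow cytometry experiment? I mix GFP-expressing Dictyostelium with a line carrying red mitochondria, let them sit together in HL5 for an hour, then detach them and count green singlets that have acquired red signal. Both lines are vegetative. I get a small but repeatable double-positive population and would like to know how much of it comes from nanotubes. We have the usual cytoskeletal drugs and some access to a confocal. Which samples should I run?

Your key comparison is vehicle against 50 µM cytochalasin D. Do not substitute latrunculin, even though mammalian protocols often use it. Expect 10 µM latrunculin B to multiply your amoebae's tubes about 25-fold, possibly because microtubules hold them up. They form in 5 µM latrunculin A too. A cytometer cannot see connections, so you could unknowingly use your best-connected sample as background.

1. Set up vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and the two drugs together. With stocks of 20 mM cytochalasin and 10 mM latrunculin, bring everything to 0.35% DMSO.
2. Pretreat the lines separately for 30 minutes at 22 °C, then mix them and maintain the drugs for the whole hour.
3. Plate a matching glass-bottom dish for every sample. Image it alive, since both harvesting and fixation damage tubes. Use z-steps of 0.2–0.5 µm and at least ten fields per condition in each of three independent runs, aiming for 1,000 cells.
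4. Count thin links that are at least partly clear of the glass, using brightfield or a freshly added membrane dye. Express tubes and connected cells per 100 cells.
5. Proceed if latrunculin alone gives plenty and both cytochalasin dishes have essentially none. The combination matters because untreated cells have so few tubes to lose. These doses rest on little evidence, so adjust dose or timing if links persist.
6. Run the cytometry with identical singlet gates. Subtract the percentage of green cells that are red-positive in cytochalasin from the percentage in vehicle.

Describe the answer as cytochalasin-sensitive transfer. The drug's effect on cargo exchange has not been established, and it can also reduce crawling and the eating of red debris. Use some confocal time to film mitochondria passing along a tube before you assign the route.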